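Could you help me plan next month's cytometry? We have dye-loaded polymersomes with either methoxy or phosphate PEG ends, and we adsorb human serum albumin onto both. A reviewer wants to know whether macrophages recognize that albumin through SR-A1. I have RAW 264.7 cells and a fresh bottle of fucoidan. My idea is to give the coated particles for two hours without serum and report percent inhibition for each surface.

Double the design by adding albumin-free particles. Saturating fucoidan can stimulate uptake of both kinds of bare polymersome in these cells. Percent inhibition from coated samples alone could therefore understate the receptor's role or miss it.

**Set up the comparison.** Cross both surfaces with albumin or no albumin, and with fucoidan or vehicle, giving eight conditions. Add cell-only tubes for each treatment. Wash away growth medium and work without serum throughout, so that the albumin-free particles remain so.

**Find the dose.** Titrate against coated and bare particles alike, including a 30-minute pretreatment at 2.5 mg/mL. An absence of inhibition below saturation tells you little. Check cell survival and surface SR-A1 at the dose you adopt.

**Analyze within biological replicates.** After subtracting the appropriate cell-only value, divide the fucoidan median by the vehicle median to get R. For each surface, test whether coating and fucoidan interact on the log fluorescence scale. Present both R values. Their quotient, R(coated)/R(bare), is a useful but unvalidated summary that treats the stimulation as equal for both.

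**Read the bare response first.** Against a rise there, a fall with albumin argues for protein recognition, and no change leaves masked blockade open. A matching rise provides no evidence for recognition. Do not substitute a fixed correction, since none is established. The stimulation is unexplained and may not extend beyond this cell line and polymer family.

**Explain any difference between surfaces.** Collect circular dichroism spectra to determine whether each unfolds albumin, as polarity will not tell you. Take zeta potentials before and after coating. Albumin may increase uptake of the phosphate particles merely by covering their charge.

**Identify the receptor.** Fucoidan is not specific to SR-A1, so give the reviewer a knockdown or antibody blockade too. Polyinosinic acid alone would not settle the question.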